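Colocalisation analysis is meant to tell whether two proteins occupy the same places, by correlating their images. In STED super-resolution microscopy, however, a scarce protein appears as faint, scattered dots. This noise probably drags the correlation toward zero, so a protein that merely becomes more plentiful can seem to join its partner. Any score with a second input can separate groups that differ only in that input.

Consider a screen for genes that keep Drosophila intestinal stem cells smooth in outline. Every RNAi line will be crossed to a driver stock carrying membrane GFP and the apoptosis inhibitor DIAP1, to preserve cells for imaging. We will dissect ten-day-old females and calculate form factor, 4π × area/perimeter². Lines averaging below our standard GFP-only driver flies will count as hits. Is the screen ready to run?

The candidates and their reference differ by more than the treatment under test. If that extra difference moves anything else on which the score depends, the treatment will get the credit.

Form factor corresponds to the image correlation, and cell area to protein abundance. Although the formula is independent of scale, larger stem cells are in practice more convoluted, whatever their genotype. DIAP1 alone can enlarge them, for unknown reasons. Harmless RNAi lines could therefore score low and become hits. Imaging more guts would not help, because the size difference would remain.

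Before screening, add age-matched flies expressing DIAP1 without RNAi, and make them the reference. Compare area distributions first, crediting a line with enlargement only if it exceeds that baseline. Then plot form factor against area, and compare each line with the reference within a size range that both occupy, treating guts as replicates. Call a shape hit only when the difference survives several choices of range.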